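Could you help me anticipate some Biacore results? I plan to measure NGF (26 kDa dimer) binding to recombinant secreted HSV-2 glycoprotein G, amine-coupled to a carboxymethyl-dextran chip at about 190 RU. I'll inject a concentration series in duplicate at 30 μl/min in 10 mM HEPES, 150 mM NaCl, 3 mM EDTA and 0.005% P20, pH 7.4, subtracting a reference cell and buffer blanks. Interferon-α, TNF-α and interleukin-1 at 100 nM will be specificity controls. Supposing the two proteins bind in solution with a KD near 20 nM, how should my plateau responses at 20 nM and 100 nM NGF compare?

Let's start with occupancy, which for simple binding is C/(C + KD). At 20 nM we get 20/40, or 50%, and at 100 nM we get 100/120, or 83%.

Could amine coupling spoil that? It may inactivate some glycoprotein G, but dead molecules lower the maximum response, which cancels in our ratio. To shift the ratio, we would need a substantial population with altered affinity, and nothing here points to one. At only 190 RU, crowding and bridging by dimeric NGF should also be limited.

We should consider stickiness too, because NGF is basic and the dextran is negatively charged, which the cytokine controls may not mimic. However, 150 mM salt screens much of that attraction, and the reference cell subtracts most of the remainder. A residual large enough to matter would show as responses that keep climbing instead of approaching saturation.

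So we expect the 100 nM plateau to be about 1.7 times the 20 nM plateau, despite the fivefold concentration increase. If the fitted maximum were 60 RU, for illustration, we would see 30 and 50 RU. We need concentrations expressed as dimer and injections long enough to level off, especially at 20 nM.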